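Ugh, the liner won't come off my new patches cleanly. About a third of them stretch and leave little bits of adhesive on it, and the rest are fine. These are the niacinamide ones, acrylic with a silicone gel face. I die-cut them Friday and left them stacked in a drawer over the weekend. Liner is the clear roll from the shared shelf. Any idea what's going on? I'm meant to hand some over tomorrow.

My bet is the wrong liner. That clear roll may be ordinary siliconized polyester, which silicone gel grips more tightly with time and pressure. A weekend in a stack could explain why only some stick, especially if they were near the bottom.

The liner could also be coated on just one side, with some pieces upside down, or the gel could be undercured in places. Try office tape on a clean area of the gel-facing side of liners from good and bad patches. If it grips only the bad ones, they were flipped. Then touch an undamaged area of gel with a clean glove. Smearing or stringing suggests undercure, and those need remaking. Gel lifting cleanly off the acrylic suggests a weak bond, especially if you cured it separately and laminated it. Sticking only at the rim points to gel squeezed out during cutting or stacking, so use a sharper die.

For tomorrow, move the patches that peel cleanly onto a fluorosilicone liner rated for silicone adhesives, or try plain polyethylene film, which often works with soft gels. Test two first, store them flat in a single layer, and peel a spare in the morning. Leave out any that stretched or lost adhesive, since their delivery and wear may have changed.

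If that leaves you short, make a small batch today, curing a drop of the gel on foil alongside to check the mix. Heat-cure the gel directly on thoroughly dried acrylic so it anchors, then add a known liner. Try 15 to 20 mg/cm², since thin coats may cure poorly.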